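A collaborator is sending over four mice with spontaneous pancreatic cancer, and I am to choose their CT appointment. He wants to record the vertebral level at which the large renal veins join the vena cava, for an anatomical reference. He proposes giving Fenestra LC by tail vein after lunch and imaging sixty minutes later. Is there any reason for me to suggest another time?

What Fenestra LC highlights depends on the delay: large vessels show after an hour, while spontaneous pancreatic tumours become unevenly bright by the next day. Had he wanted the tumour's extent, I would inject a day early and trace the entire growth, including its darker portions.

His landmarks are all major veins, though, so an indistinct tumour costs him nothing. Sixty minutes catches the agent while it is showing the structures he needs. I will confirm the afternoon appointment as he proposed it.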